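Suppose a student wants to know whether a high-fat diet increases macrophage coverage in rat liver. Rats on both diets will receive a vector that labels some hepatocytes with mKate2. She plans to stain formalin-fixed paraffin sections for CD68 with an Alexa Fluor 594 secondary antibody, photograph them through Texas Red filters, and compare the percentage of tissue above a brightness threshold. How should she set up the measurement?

The hepatocyte label and the macrophage stain would share a channel. Excitation and emission peak near 588 and 633 nm for mKate2, and at 590 and 617 nm for Alexa Fluor 594.

**Question 1. Can she count on processing to extinguish the label?**

She cannot. Virally expressed mKate2 remains clearly fluorescent in mouse bronchial epithelium after formalin fixation, embedding and dewaxing. Rat liver is a different tissue, and heat retrieval is a further variable, so she should plan for interference and check her own material.

**Question 2. What would surviving fluorescence do to her result?**

Apart from autofluorescence, measured area = CD68 area + reporter area above threshold − their overlap. Hepatocytes lie outside her target, so nearly all their bright area would be added to the macrophage total. More labeling would look like more inflammation. A higher threshold cannot separate signals of similar brightness, and masking hepatocytes can also erase macrophages pressed against them.

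**Question 3. What should she do, in order?**

First, she should leave Texas Red to mKate2 and choose Alexa Fluor 647, excited near 640 nm, as the first dye to try for CD68.

Second, she should obtain labeled and unlabeled liver from each diet, because injury can alter autofluorescence. These sections go through identical processing, including any retrieval, but receive no antibodies.

Third, she should image them in both channels at the planned exposure and threshold, with matching display settings. A channel is usable when neither section exceeds the threshold. Signal in the labeled section alone comes from the reporter, while signal in both means that autofluorescence needs addressing.

Finally, she should fix the threshold against these controls and apply it to both diets. Her comparison should rest on CD68 area in the channel they show to be clear, with 647 as her starting choice.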